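Wild-type mice can look like knockouts in intracellular flow cytometry

Intracellular flow cytometry for Lrrk2 with the Alexa Fluor 647-conjugated antibody c41-2 gives no specific signal in wild-type mouse spleen cells, although the antibody detects mouse Lrrk2. The obvious design, wild types against knockouts, can therefore use up a cohort and leave nothing to measure. Watch for this whenever you stain a scarce intracellular protein in mice, especially with a protocol borrowed from human cells.

The cells hold too little Lrrk2 for this stain to resolve. In culture, mouse macrophages contain about one-fifth as much as human macrophages. The antibody probably binds both species' proteins similarly, but that does not guarantee that a protocol will transfer.

A workable remedy is to change the mouse. BAC transgenics that overexpress unmutated mouse Lrrk2 from its own promoter (WT-Lrrk2 BAC, JAX 012466) reach roughly human levels in cultured macrophages, and their spleen myeloid cells stain above knockout background. Use them as the measurement group, with knockouts in every run. Optimize the stain on live CD45-positive, CD11b-positive spleen cells. Then, for each population, subtract the median fluorescence of the same population in knockouts processed in parallel.

In these mice, the method also detects Lrrk2 in blood monocytes and in monocytes recruited to the brain. Microglia and T cells from the brain give little or no signal even with the transgene. Report the results as overexpression, because the pattern may differ from native expression.

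The wild-type failure is known for this stain in spleen. Another clone, a brighter or amplified stain, or inflamed tissue might give a native signal, so do not count on either success or failure there. Other proteins also need their own test.

Before committing a cohort, stain your target cells from two or three wild types and knockouts in one run, titrating the antibody. Include a positive control with more of the protein, such as BAC spleen cells for Lrrk2, to tell scarce protein from a failed stain. Keep wild types for flow only if they separate from knockouts.

If only the positive control stains specifically, choose by what you need to know. For native levels, first try immunoblotting your cells, since the antibody N241/34 detects Lrrk2 in lysates of cultured wild-type macrophages. For Lrrk2 in individual myeloid populations, where overexpression is acceptable, order a cohort of BAC mice alongside the knockouts.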